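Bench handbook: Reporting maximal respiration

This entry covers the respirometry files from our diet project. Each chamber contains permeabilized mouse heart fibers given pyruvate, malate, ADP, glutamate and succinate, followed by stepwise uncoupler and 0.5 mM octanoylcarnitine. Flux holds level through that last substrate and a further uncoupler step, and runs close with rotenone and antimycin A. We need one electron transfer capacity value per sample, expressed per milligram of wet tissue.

1. Read the final uncoupled plateau, with all substrates present, just before rotenone. This is the conventional measure of capacity, and it suits these files.

2. Keep the interval after octanoylcarnitine in the analysis. The reason to avoid it arises in permeabilized human PBMCs and platelets, where this dose can decrease uncoupled respiration on NADH-linked substrates. Those cells need capacity measured without it and fatty acid oxidation measured separately with ADP. Our material is mouse heart, where that inhibition has not been reported, and our level traces show no loss. There is no need to split these runs.

3. Confirm that the marked interval is stable and that the last uncoupler step gave no further rise. Added substrates can shift the amount of uncoupler required.

4. Subtract the flux remaining after antimycin A, because it does not represent respiratory chain capacity. Divide by wet mass so that different fiber bundles can be compared.

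5. Record the result as electron transfer capacity, and list the substrates so that others can reproduce the state.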